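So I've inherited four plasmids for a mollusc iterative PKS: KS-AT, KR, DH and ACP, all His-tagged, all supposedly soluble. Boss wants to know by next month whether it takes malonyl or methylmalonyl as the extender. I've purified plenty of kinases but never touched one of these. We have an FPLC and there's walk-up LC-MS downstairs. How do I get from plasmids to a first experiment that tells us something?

I'd offer the ACP both extenders and read the result by intact-protein LC-MS. Of your four proteins, you only need KS-AT and ACP for now.

1. Sequence the plasmids. Express KS-AT in BL21(DE3) and ACP in BAP1, or alongside Sfp, to install its essential phosphopantetheine arm. Induce with 0.2 mM IPTG overnight at 18 °C.
2. Purify by nickel and gel filtration into 100 mM phosphate pH 7, 10% glycerol and 0.5 mM TCEP. Avoid DTT, which cleaves thioesters.
3. Confirm that the ACP carries the arm (+340 Da, the holo form). If not, treat with Sfp, CoA and magnesium.
4. Mix 50 µM ACP and 1 µM KS-AT with 200 µM malonyl-CoA, methylmalonyl-CoA or both at room temperature. Include controls without KS-AT, since ACPs can self-load.
5. Quench with 1% formic acid at 0.5, 5 and 30 minutes, desalt and run that day. Malonyl adds 86 Da and methylmalonyl adds 100.

The competition shows loading preference, but extension is stronger evidence. Repeat with 10 µM KS-AT and 200 µM acetyl-CoA, looking for +84 or +98, and try propionyl-CoA if acetyl fails. These products sit only 2 Da below the loaded extenders, so ask downstairs about phosphopantetheine ejection, which separates them easily. Leave out KR, because reduction gives products with the same nominal masses as the extenders.

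Run that first extension with E. coli holo-ACP in parallel. An excised ACP can load normally yet give no product, and a naturally free-standing carrier may work instead. If both load but neither extends, check that the starter reaches the KS, then consider the intact synthase.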